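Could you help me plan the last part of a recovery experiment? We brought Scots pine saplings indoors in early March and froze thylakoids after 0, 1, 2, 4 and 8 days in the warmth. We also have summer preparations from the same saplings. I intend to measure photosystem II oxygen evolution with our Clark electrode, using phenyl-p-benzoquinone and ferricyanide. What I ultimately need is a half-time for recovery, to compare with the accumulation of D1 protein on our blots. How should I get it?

Your half-time depends on first separating recovery from a change in oxygen consumption. Pine thylakoids take up oxygen in the light despite both acceptors, and cold-acclimated ones take up more. In air-saturated buffer, day 0 may give a negative rate, and any fading of the uptake indoors would look like photosystem II repair. Dark subtraction cannot remove this, so collect every point, including the summer reference, from a start at zero oxygen.

1. Calibrate the electrode at 10–12 °C. Add 0.5 mL of 50 mM HEPES-KOH (pH 7.5), 5 mM MgCl₂ and 100 mM sorbitol, containing 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. Thawed thylakoids need no uncoupler.
2. Close the chamber and pass nitrogen through a needle until the reading is zero.
3. In darkness, add thylakoids equivalent to 50 µg of chlorophyll. The addition reintroduces oxygen, so keep the gas flowing until zero returns, usually in 8–10 seconds.
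4. Stop the nitrogen, seal with no trapped bubbles and illuminate at once for 60 seconds.
5. Fit an early linear window, before evolved oxygen feeds much uptake. The net rate in µmol O₂/mg chlorophyll/hour is drift-corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg). Record the net 60-second yield as well.
6. Repeat the day 0, day 8 and summer samples in air. Lower or reversed traces reveal the interference. This is worth doing because purging has had only limited replication.
7. For each sapling, calculate fractional recovery from the purged rates as (rate on that day − day 0 rate) ÷ (summer rate − day 0 rate). Interpolate the time at which it reaches 0.5, or report more than eight days if it never does.

Scale the D1 signal between the same endpoints, also per unit chlorophyll, and compare the half-times sapling by sapling.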